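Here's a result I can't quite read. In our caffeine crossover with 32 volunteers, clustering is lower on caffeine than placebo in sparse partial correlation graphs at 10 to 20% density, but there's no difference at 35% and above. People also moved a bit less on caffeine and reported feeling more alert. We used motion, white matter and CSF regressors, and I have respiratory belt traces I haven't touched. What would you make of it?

My best bet is that caffeine changed motion, breathing, arousal and blood flow enough to alter the estimated graphs, so I wouldn't claim neural reorganization yet. The density pattern fits motion, since graphical lasso graphs, if that's what you used, can be sensitive to it at about 5 to 25% density and much less so above. But by 35%, weak, noisy edges can also swamp real differences among strong ones.

I'd check these in order:

- Extra motion on placebo can inflate local connections and hence clustering. Censor frames above about 0.2 mm framewise displacement and match frame counts within each person. Also refit after regressing the global signal from each regional series, as adding it as an extra node is unlikely to help. Keep both versions, because this can remove real arousal effects too.
- Breathing and drowsiness add shared fluctuations, probably more on placebo, which tissue regressors only partly remove. Inspect the belt traces, add respiratory volume per time convolved with a respiration response function, plus RETROICOR respiratory terms, and refit. If the effect shrinks substantially, breathing or the arousal it tracks is implicated.
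- Caffeine constricts vessels and can weaken BOLD fluctuations, giving noisier, less clustered graphs. Compare low-frequency amplitude and edge strength between sessions, and normalize clustering against degree-preserving random graphs.

The quickest first look is to plot each person's clustering difference against their differences in breathing variability, amplitude, motion and alertness. Keep alertness out of the main covariates, since it is part of the drug's effect.

Then test area under the clustering curve across your full planned density range with paired permutations. If the effect survives, report altered BOLD network organization, noting that separating neural from vascular causes would take perfusion imaging or EEG.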